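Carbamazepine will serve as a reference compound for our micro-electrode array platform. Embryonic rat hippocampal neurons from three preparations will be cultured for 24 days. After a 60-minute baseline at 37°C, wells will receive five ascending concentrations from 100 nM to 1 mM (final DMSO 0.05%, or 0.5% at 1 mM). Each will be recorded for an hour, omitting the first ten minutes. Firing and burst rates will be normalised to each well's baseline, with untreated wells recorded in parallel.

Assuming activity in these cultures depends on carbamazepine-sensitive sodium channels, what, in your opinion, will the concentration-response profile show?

By day 24, your neurons should be firing in well-established network bursts. Each addition gives them a brief mechanical and thermal disturbance, which should mostly settle within the ten minutes you omit. Carbamazepine reaches its target quickly and preferentially binds inactivated sodium channels, so the sustained depolarisation and repeated spikes within bursts make them especially susceptible. Each recording should therefore capture a largely settled drug effect.

The cells spend about six hours on the platform, and the highest concentration comes last, so evaporation or pH drift could resemble inhibition. With ordinary control of humidity and CO2, that drift should be much smaller than the near-total suppression expected from the drug, and your parallel wells will show its size.

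At the last step, the neurons also experience a tenfold rise in DMSO that the untreated wells don't share. At 0.5%, it can shift activity modestly, but it is unlikely to silence a healthy network. Substantial inhibition should already be visible at 100 µM, where DMSO is still 0.05%. The top concentration is also around or above carbamazepine's aqueous solubility, so some could crystallise. Even several hundred micromolar remaining in solution would suppress firing strongly, leaving the profile much the same.

Assuming tenfold steps, I expect a descending, roughly sigmoidal curve for both firing and burst rates. They should stay near baseline at 100 nM and 1 µM, show little to moderate reduction at 10 µM, fall markedly at 100 µM and be almost or completely abolished at 1 mM. Half-maximal inhibition will probably lie in the tens of micromolar, as a rough estimate, with bursting perhaps declining slightly before overall firing. Your spacing will bracket that midpoint well enough for a reference response.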